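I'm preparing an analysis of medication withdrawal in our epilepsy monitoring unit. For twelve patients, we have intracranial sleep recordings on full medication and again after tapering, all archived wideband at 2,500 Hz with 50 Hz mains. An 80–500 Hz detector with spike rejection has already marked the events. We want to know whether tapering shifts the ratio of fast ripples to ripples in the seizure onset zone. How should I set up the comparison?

Most people would split the filtered events at 250 Hz and compare the ratios between nights. The weakness is the denominator. Short gamma bursts are spectrally wide enough to cross a steep 80 Hz edge, and spike rejection keeps them because they are true oscillations. They may account for around a fifth of detections, and they would be counted as ripples. If tapering changes gamma, your ratio will move even when ripples and fast ripples do not.

Rebuild the counts first. The first two steps matter most.

1. Retrieve one second of unfiltered archive centered on each event. Apply a Stockwell transform, whose Gaussian window has a standard deviation of 1/f seconds, and take the power spectrum at the maximum of the filtered signal's Hilbert envelope.

2. Find the high-frequency peak over 60–500 Hz. Beginning at 80 Hz would bring the error back. Review anything peaking above 500 Hz as a possible artifact.

3. Identify the lowest point between 40 Hz and the peak, then the nearest local maximum below that trough. Keep the event if trough/peak power is below 0.8 and peak/lower-maximum power is above 0.5 across the envelope's half-maximum width. These cutoffs have little validation, so tune them on events you have inspected, and hold them fixed across nights.

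4. Assign peaks under 80 Hz to gamma, those from 80 to under 250 Hz to ripples, and those at 250–500 Hz to fast ripples. Check for second peaks, since a fast ripple riding on a ripple affects your numerator.

5. Plot peak frequencies by patient and night. If they bunch or stop abruptly at the floor, lower the peak and trough floors where mains noise permits. Check doubtful events against raw cycle spacing.

6. Calculate all three rates per channel. Form each night's onset zone ratio with gamma left out, and compare the nights within patients.

Show the gamma rate beside the ratio, so readers can see which activity responded to tapering.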